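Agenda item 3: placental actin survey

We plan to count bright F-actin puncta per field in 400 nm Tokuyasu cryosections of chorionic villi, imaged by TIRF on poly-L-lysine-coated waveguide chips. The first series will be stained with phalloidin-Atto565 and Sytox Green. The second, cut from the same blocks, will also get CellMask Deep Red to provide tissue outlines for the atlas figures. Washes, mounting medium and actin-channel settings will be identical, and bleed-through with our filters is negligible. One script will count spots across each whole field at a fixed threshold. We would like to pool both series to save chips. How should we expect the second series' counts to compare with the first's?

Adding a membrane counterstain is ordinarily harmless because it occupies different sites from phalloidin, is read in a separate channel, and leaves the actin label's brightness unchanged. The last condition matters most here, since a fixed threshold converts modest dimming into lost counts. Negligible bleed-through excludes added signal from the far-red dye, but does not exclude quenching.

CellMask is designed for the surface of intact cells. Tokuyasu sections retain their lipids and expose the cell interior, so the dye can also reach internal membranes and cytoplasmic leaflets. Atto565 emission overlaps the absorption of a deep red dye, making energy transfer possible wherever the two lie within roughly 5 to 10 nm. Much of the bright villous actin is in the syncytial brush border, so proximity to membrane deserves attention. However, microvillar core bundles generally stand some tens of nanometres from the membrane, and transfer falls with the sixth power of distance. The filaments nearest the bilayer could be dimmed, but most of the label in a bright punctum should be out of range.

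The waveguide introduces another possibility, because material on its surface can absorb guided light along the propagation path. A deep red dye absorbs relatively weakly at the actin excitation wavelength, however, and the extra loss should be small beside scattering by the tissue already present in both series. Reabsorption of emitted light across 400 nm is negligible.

Suppose, though, that adding CellMask caused some phalloidin to deposit on the chip. Those deposits would fluoresce as Atto565, lie in the strongest part of the evanescent field, and enter a whole-field count. Neither good filters nor shared blocks would exclude them. With dimming probably slight, equivalence rests on the assumption that the two stains do not interact in this way.

First principles give no warning that this particular pair is an exception. That knowledge is empirical: on waveguide chips, combining phalloidin with a CellMask dye tends to create dense bright spots, which do not appear when the membrane dye is omitted. Why is not established, and the support is qualitative and slender, so the size of the bias cannot be stated. A fixed threshold would readily accept such spots as puncta.

Expect higher counts in the second series, with a real risk that the excess is artifact, and do not pool. Count only sections stained without CellMask, and obtain outlines from neighbouring sections on separate chips. A single comparison of tissue-free areas, with and without CellMask alongside the phalloidin, should reveal whether your preparation is affected.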